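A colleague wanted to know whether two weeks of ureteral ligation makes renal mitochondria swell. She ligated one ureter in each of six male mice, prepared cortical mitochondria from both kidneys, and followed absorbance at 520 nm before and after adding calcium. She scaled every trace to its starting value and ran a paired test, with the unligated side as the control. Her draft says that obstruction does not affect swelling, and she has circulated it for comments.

The conclusion goes beyond the design. After two weeks, mitochondria from the unligated kidney may also be badly affected, possibly through extra workload or circulating signals. Pairing subtracts whatever the kidneys share, so two abnormal preparations can agree closely. More ligated mice would not solve this.

For now, the draft should read: "No difference was detected between kidneys. This design cannot distinguish no effect from an effect on both sides."

To settle the question, she needs a fresh cohort that includes time-matched sham operations. She should prepare all three kinds of kidney together, match their protein concentrations, and give confidence intervals for ligated minus sham, unligated minus sham and the within-mouse difference.

Her scaling also removes evidence, because mitochondria that are already swollen start low and may barely respond to calcium. She should show raw absorbance beside (initial − final)/initial. Since purity affects scattering too, she needs EGTA and cyclosporin A controls, along with a comparison of mitochondrial recovery, before attributing low readings to permeability transition.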